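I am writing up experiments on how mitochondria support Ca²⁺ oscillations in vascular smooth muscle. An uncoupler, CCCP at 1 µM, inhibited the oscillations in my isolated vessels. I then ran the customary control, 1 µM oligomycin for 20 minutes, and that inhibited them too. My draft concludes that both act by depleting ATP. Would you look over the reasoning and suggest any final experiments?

Hold that conclusion for now, because your control has an effect of its own. Synthase blockade promotes mitochondrial reactive oxygen species (ROS), and these could account for much of oligomycin's inhibition even if ATP is adequate.

First, repeat both treatments and vehicle in the presence and absence of 10 µM MitoTEMPO. Score each vessel as 1 − after/before for spike amplitude and frequency. Compare antioxidant and untreated groups directly, by animal, using Welch's test if they are unpaired.

Second, track total ROS in addition to superoxide, validating the probes with pyocyanin and N-acetylcysteine. Third, use TMRE to verify that depolarization is confined to CCCP.

Selective relief of oligomycin's effect would implicate ROS, and continued spiking with the synthase blocked would argue against a need for mitochondrial ATP synthesis. Relief of both effects would suggest a common oxidative cause. Persistent inhibition, with ROS demonstrably controlled, calls for an ATP measurement.

Not every group finds this behaviour, so establish its extent in your vessels before rewriting, particularly if they are warm or pressurized.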